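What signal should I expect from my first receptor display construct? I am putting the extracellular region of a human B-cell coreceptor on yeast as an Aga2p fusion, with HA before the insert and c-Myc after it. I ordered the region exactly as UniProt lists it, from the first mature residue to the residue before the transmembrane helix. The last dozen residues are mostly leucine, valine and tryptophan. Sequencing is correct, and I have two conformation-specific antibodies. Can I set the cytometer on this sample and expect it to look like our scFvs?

Plan for both tags to be weak and antibody binding to be near background. UniProt's annotation describes membrane topology, so it can include residues beyond the fold. A hydrophobic tail like yours, much like a retained native signal peptide, probably causes the whole fusion to aggregate and stay inside the cell. Even HA can therefore be dim.

Set voltages on a well-displayed scFv, and build a second construct without the tail. Check the predicted structure, look for a nearby exon junction as the cut point, and preserve structural cysteines and required epitopes. Do not trim residues that belong to the fold.

Stain both versions for both tags and both antibodies in three independent inductions. Divide each geometric mean by the trimmed construct's value. A fall in both tags means poorer display, and a steeper fall in antibody binding suggests poorer folding too. Carry forward the version with the best binding and display.

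The evidence comes from one protein and the mechanism is unproven, so let this comparison decide for yours.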